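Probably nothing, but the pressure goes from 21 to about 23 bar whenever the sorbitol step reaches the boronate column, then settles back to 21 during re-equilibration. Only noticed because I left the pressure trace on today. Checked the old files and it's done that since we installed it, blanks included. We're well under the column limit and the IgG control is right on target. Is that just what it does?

Yes, that's normal. Sorbitol makes the eluent more viscous than the binding buffer, so the pressure rises as it passes through the column and falls as it washes out. With the same 2 bar rise in blanks since installation and your control on target, there's nothing to fix.

Jot down 21 and 23 bar as your normal values at this flow and temperature, so you'll notice if the starting pressure ever creeps up, and carry on.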